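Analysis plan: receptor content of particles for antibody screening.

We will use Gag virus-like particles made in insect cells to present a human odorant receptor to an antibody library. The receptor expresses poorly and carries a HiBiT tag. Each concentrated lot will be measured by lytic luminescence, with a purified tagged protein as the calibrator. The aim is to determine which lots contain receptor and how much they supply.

The reference for detection will be particles bearing untagged receptor. Tag-free MMLV/VSV-G particles can give lytic signal that buffer and untransfected medium miss, and a similar contribution here could be mistaken for a scarce receptor. Whether insect-derived particles do this is unknown, so we will measure it directly.

Three independent untagged lots will be grown and concentrated in parallel with the tagged lots. A Gag immunoassay will establish particle input. All lots will share a plate with buffer and calibrators, at full, one-tenth and one-hundredth strength.

The primary outcome will be S = T − U × (Pt/Pu), where T and U denote buffer-subtracted tagged and untagged luminescence in the linear range, and Pt and Pu denote the corresponding Gag inputs.

A lot will receive a receptor concentration only when S is greater than three standard deviations among untagged lots at that input. All others will be recorded as undetected above particle background, however well they replicate or dilute.

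Marginal positives will undergo receptor immunoblotting. Claims of incorporation will require gradient fractionation of both tagged and untagged material.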